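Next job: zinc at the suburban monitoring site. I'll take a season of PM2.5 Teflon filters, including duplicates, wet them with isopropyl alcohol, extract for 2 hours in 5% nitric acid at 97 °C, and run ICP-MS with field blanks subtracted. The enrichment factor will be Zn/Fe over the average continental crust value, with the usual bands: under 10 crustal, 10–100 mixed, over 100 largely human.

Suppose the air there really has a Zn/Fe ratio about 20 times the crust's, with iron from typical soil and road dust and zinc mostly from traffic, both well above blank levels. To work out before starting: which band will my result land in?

The enrichment factor would be about 20 if both metals were recovered equally. Hot dilute nitric acid is only a partial digestion, though, while the crustal reference describes total composition. The measured value will therefore be about 20 multiplied by the zinc recovery and divided by the iron recovery.

Traffic zinc, largely from tyre and brake wear, dissolves readily under these conditions, and the isopropyl alcohol helps the acid wet the Teflon. Recovery should be roughly 90% or better. Iron is harder to extract. Fine oxides and wear particles dissolve to a fair extent, but iron held in silicates partly survives without hydrofluoric acid. Two hours at 97 °C should recover very roughly 40–80% of it from ordinary fine soil and road dust. This pushes the enrichment factor upward.

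Is that enough to change the band? With zinc fully recovered, 80% iron recovery gives 25, and 40% gives 50. Even 30% gives only about 67. Passing 100 would require recovering less than a fifth of the iron, which is unlikely for typical dust this fine in near-boiling acid. Falling below 10 would require zinc recovery to be less than half that of iron, the opposite of how these metals behave.

Both elements are well above the blanks, so subtraction will add little uncertainty, and duplicate scatter should be small compared with a band spanning a factor of ten. Individual days will vary with traffic and dust, but the seasonal figure should be steadier. I'll report it as based on acid-extractable metals. The band names are only conventions, since a true enrichment of 20 already implies that about 95% of the zinc is in excess of the crustal contribution.

I expect a measured enrichment factor of roughly 25–50, which lands in the 10–100 band, labelled mixed.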